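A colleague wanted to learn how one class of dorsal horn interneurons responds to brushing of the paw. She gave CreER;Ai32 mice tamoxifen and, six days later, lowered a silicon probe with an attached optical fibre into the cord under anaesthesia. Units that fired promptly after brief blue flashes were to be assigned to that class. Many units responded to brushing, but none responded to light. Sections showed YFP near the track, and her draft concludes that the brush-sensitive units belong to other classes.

The conclusion is premature, because identifying a unit this way requires light to make it spike. Six days after tamoxifen, even fluorescent cells may depolarize only slightly. She should repeat the recordings at least three weeks after induction. That interval comes from one line in isolated cord, so she should also patch labelled cells at several intervals, measuring photocurrent at −70 mV with 500 ms of light and checking for spikes from rest. In the animal, she should start at 0.1 Hz and establish that her fibre evokes reliable spikes. Until then, the units remain unidentified.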